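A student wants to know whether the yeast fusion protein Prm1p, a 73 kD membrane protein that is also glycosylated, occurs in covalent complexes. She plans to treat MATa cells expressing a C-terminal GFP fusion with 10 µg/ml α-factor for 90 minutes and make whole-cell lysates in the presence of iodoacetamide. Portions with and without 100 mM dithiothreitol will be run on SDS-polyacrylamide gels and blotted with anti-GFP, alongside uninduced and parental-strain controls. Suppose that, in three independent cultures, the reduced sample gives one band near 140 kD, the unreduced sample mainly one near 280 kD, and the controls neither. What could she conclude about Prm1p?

Let's start with what this gel comparison was built on: soluble proteins that unfold fully, bind SDS in proportion to their length and gain no new disulfides during handling. Does Prm1p behave that way? Iodoacetamide takes care of the last requirement by capping free thiols at lysis. The others hold less well, since sugars and membrane segments both distort mobility. We expect 73 plus 27, or 100 kD, so 140 kD is reasonable for a glycosylated fusion, but our masses are only apparent. Membrane proteins can also aggregate in SDS. However, that usually gives smears or material stuck in the well, with or without reductant, and we have a discrete band that DTT converts cleanly into another.

Next, could GFP be making the complex? It can associate weakly with itself, but that interaction is noncovalent and would not survive SDS. To explain our result, it would have to drive most of the protein into disulfide bonds. Its two cysteines are poorly placed for that, and a tag facing the reducing cytosol would be even less able to form them. Could it bring Prm1p's own cysteines together? Conceivably, but efficient conversion to one species is a lot to ask of such weak binding, so we can regard the tag as an unlikely cause.

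Finally, what is the partner? A doubling is just what we expect from two copies of Prm1p, but anti-GFP would not see a different protein of similar size, so the composition remains an inference.

She can therefore conclude that most Prm1p-GFP in pheromone-treated cells is in a disulfide-linked complex, with the controls establishing the band's identity and induction. A homodimer is the likeliest reading. To establish that, we would coexpress two differently tagged copies and check that they precipitate together after nonreducing denaturation.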